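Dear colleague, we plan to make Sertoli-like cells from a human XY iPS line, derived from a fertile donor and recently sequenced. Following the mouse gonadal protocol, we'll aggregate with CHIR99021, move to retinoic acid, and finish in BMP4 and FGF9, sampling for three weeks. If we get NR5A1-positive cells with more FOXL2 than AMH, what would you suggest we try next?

An inherited defect in testis determination is the obvious concern, but your donor's fertility argues strongly against it. I would examine the order of treatments, in which a pathway useful early becomes a hindrance later. Taking away its activator may be insufficient, because the programme it started can continue without it.

For you that means WNT, activated by CHIR99021. Mouse XY cells become ovarian-like on this schedule, and an enduring CHIR99021 effect is the proposed, unproven reason. Your cells might lean the same way, making a capable line look useless. This hasn't been established for human cells, so treat what follows as a test.

In mice, the remedy is to keep the early CHIR99021 and add 20 μM IWR1 on day 4, with BMP4 still at 20 ng/mL and FGF9 at 2 ng/mL, preferably in 10% KSR. That WNT block suffices for functional Sertoli-like cells around day 8, even though BMP favours the ovary in embryos. Start IWR1 when you enter your final medium, include 20 μM in any titration, and keep an untreated arm. If the remedy transfers, AMH and DHH should rise as FOXL2 falls, perhaps later than in mice.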